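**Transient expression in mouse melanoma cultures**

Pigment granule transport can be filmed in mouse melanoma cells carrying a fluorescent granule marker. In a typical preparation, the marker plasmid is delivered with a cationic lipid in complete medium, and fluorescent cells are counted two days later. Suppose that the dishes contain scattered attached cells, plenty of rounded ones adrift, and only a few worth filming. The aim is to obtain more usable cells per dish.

Lipofection can provoke apoptosis even in complete medium. Blocking caspases may both preserve cells and increase the fraction expressing the marker. Supply the pan-caspase inhibitor Q-VD-OPh at 100 µM, beginning 20 minutes before the complexes, and maintain it until imaging, for up to 48 hours.

Benefit in mouse cells is not established, so compare the number of live fluorescent cells against a matched DMSO control, harvesting detached and attached cells together. Omit the inhibitor whenever the process being studied depends on caspases.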